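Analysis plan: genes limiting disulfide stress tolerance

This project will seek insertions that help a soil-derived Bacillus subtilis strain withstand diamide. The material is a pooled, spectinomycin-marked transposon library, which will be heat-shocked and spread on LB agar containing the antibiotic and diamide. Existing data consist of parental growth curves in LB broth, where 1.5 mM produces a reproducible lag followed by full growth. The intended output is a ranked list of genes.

The only dose information comes from liquid culture, where cells probably exhaust diamide together. Colony formation can fail at far lower concentrations, so plating at 1.5 mM risks recovering nothing.

**Plate dose.** We will first test fresh agar at 0, 40, 75, 150, 225 and 300 µM, with the screen's heat shock, antibiotic and inoculum. Steps are close because halving a workable dose can permit satellites and doubling it can abolish growth. We will adopt the concentration yielding distinct, satellite-free colonies at 40 hours. Growth on controls alone will prompt a lower series.

**Collection.** Pilot yield will determine plate numbers. Antibiotic-only titre multiplied by total volume plated will give an upper limit on insertions sampled. Picks at 16, 24 and 40 hours will go onto diamide-free antibiotic agar.

**Ranking.** All picks will be regrown from equal inocula in 1.5 mM broth for 30 hours, alongside at least three parental wells per plate. Those reaching OD600 0.5 more than one standard deviation before the parental mean will be ranked by mutant-to-parent time ratio, mapped, and verified as clean deletions at multiple doses.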